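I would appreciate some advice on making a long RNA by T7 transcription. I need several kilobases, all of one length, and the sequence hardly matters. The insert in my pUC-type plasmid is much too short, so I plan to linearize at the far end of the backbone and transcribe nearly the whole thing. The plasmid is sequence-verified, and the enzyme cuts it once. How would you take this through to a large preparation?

I would change the template first. Your polymerase would travel through the replication origin, which can behave as an unmarked T7 terminator. Roughly half the molecules could come out short, however thorough the digest.

1. Trace the map downstream from the transcription start until you meet the origin. Only that stretch is usable, whatever a motif search says.
2. Subtract that distance from your target length and insert at least that much DNA ahead of the origin. Cut at the target length, before the origin begins. To avoid cloning, amplify an origin-free region from another source with a promoter-tailed forward primer. Amplifying the same backbone would preserve the problem.
3. Check that you have ended up with a single T7 promoter.
4. Transcribe a little, treat it with DNase and look for one band on a denaturing gel before scaling up, since the replacement may have stops too.

The evidence does not cover every origin, orientation or reaction condition, so run your original template alongside if you want to see how it behaves.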